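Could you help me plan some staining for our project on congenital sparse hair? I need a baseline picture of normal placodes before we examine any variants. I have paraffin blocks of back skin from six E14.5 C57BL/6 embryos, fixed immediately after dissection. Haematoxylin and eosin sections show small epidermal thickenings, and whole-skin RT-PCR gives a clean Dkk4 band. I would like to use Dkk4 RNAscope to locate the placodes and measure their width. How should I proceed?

The standard approach is to stain for Dkk4 and read the epidermal foci as placodes. Its weakness is that it does not transfer to uncultured human fetal skin, where DKK4 is essentially undetectable in sections even when RT-PCR is positive. That tissue calls for independent placode markers and a probe validated on WNT-stimulated explants.

Your embryos are C57BL/6 mice, however. Mouse placodes express Dkk4 abundantly, and primary placodes are present on the back at E14.5, so go ahead as you intended.

1. Cut serial sections about 5 µm thick, perpendicular to the skin surface. Sample the same region of the back in every embryo.
2. Use a mouse Dkk4 probe. Include mouse Ppib to check RNA preservation and bacterial dapB to establish background.
3. Bake and dewax the slides, then carry out peroxide blocking, target retrieval and protease treatment according to the kit instructions. Optimise pretreatment on spare sections, because embryonic skin is easily overdigested.
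4. Hybridise for two hours at 40°C, complete amplification and detection, and counterstain the nuclei. Process all six embryos together if possible.
5. Inspect the controls first. Ppib should be clear and dapB nearly blank. Then look for strong Dkk4 foci at the epidermal thickenings, with little signal between them.
6. Image with fixed settings and apply one threshold throughout. Follow each focus through neighbouring sections and record its greatest width, since a glancing cut underestimates size. Describe this as the width of the Dkk4 domain, which may differ from that of the thickening.
7. Average the measurements within each embryo, and treat embryos as your replicates.

If Dkk4 is blank, suspect a technical or staging problem. Weak Ppib points to fixation, pretreatment or detection, whereas good Ppib should send you to check the probe and whether the section contains placodes. You do not need explant cultures for this experiment.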